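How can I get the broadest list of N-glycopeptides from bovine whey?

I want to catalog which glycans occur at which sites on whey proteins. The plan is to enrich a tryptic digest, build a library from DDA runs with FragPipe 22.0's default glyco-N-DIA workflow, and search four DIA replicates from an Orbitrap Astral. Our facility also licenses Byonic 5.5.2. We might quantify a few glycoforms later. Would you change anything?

I would search the DIA directly and audit that library. With enriched pooled plasma on the Astral, the workflow you name discards nearly half of the glycopeptide identifications during library building, making them invisible to the DIA search. Direct Byonic searching there gives about twice the library's matches and four times those of DIA-Umpire plus MSFragger, perhaps helped by a smaller database and different error control. Those proportions are not established for whey, so proceed as follows.

1. Start with DIA over m/z 955–1655, with 3 Th windows and 30% normalized collision energy.
2. Search in Byonic against bovine milk proteins and suitable bovine N-glycans. Compute up to two precursors per scan from MS1, with tolerances of 10 ppm for precursors and 20 ppm for fragments.
3. Apply a 1% peptide false discovery rate per run, and require detection in at least two of your four replicates.
4. Check the monoisotopic peak and the Y ions, which are glycan fragments still bearing the peptide, for important hits. Peptide confidence does not establish the glycan.
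5. Reduce both the DDA results and the library to unique peptide-glycan pairs at the same confidence threshold, and count what survives.
6. Among pairs with similar scores, compare survival for glycans with and without UniMod identifiers. An export restricted to listed glycans is one suspected, untested cause of the loss.
7. If only unlisted glycans disappear, try extending the builder's UniMod table or using another builder, and repeat the audit to see whether it helped. For other large losses, examine the export filters. If both groups mostly survive, keep the library.

The library search remains worth running, since in plasma Byonic misses around 40% of its hits. Base your catalog on the direct search, and use the library later to quantify the subset it detects in your DIA runs.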